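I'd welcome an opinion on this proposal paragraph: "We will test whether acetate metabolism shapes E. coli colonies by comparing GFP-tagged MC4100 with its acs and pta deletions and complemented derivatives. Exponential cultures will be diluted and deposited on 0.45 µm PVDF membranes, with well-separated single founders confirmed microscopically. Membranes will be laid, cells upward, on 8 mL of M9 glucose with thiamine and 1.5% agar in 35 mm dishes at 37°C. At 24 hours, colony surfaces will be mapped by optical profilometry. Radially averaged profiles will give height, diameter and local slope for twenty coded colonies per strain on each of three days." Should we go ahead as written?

The first question is whether the dish can feed the colonies for a full day. Eight millilitres in a 35 mm dish gives agar roughly 8 mm deep, holding 16 to 32 mg of glucose at the usual 0.2 to 0.4%. A founder doubling about hourly could produce roughly ten million cells in 24 hours, or several micrograms of dry mass. Even twenty colonies at ten times that mass would consume only a few milligrams of glucose. Exhaustion of the dish is therefore unlikely, and the roughly 70 mM phosphate in M9 should buffer the acid released.

The opposite risk is that the colonies will be too small for acetate to matter. At a rough estimate, they will be several hundred micrometres across and around a hundred tall, while oxygen penetrates only some tens of micrometres into densely packed, respiring cells. A fermenting interior beneath an aerated surface is thus plausible by 24 hours, and aerobic overflow can supply acetate earlier. Reuse through Acs may still be modest, but a small effect at this age would be a legitimate result.

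The membrane should not restrict supply much, since its pores are hundreds of times wider than glucose, which diffuses across its thickness in roughly a minute. Its roughness, on the order of a micrometre, is small beside the expected colony height. The pta deletion may grow more slowly and so make smaller colonies, but the profiles already allow height to be compared against diameter, and complementation ties any difference to the gene. Confirming single, separated founders also removes inoculum size and merging as explanations.

None of these risks seems likely to distort the comparison, and it is reasonable to be fairly confident in the design. Go ahead as written.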